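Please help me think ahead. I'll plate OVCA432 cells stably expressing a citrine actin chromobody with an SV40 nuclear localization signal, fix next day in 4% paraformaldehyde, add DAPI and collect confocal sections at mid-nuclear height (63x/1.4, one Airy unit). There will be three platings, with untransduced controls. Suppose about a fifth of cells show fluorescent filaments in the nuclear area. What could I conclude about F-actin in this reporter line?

My first question is whether these filaments would really be inside the nucleus, since stress fibres running above or below it can look nuclear in a flat image. With a 1.4 aperture and one Airy unit, though, my optical section is roughly 0.6 to 0.8 µm thick, while the nucleus is probably several micrometres deep. A mid-height section should exclude most light from either surface. The localization signal also concentrates the probe in the nucleus, leaving cytoplasmic fibres comparatively dim. To explain a fifth of cells, I would need many extremely flat or deeply folded nuclei, and the DAPI channel should reveal those. A few short z-stacks would settle doubtful examples, but I don't expect this to overturn the observation.

Next I wonder whether the chromobody encourages the structures it reports. An actin-binding probe directed into the nucleus can alter the local actin pool or stabilise filaments, particularly at high expression. Untransduced cells control for autofluorescence but cannot test this, because they have no probe to reveal filaments. That could matter considerably for a claim about parental OVCA432. My question concerns the reporter line itself, however, and a filament encouraged by the probe is still a filament in that line. Simple probe aggregates would more likely appear as puncta or blobs than as extended fibres.

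So, if the pattern holds across three platings and is absent from untransduced cells, I could conclude that about a fifth of these reporter cells contain chromobody-detectable nuclear F-actin under these culture and fixation conditions. I would treat that as the fraction visible in a central section, since fine or out-of-plane filaments can be missed. Extending the frequency to unmodified cells would need a probe-independent check, such as careful phalloidin staining of the parental line.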